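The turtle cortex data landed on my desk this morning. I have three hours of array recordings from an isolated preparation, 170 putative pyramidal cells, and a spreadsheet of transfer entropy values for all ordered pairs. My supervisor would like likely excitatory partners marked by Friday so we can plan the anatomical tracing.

I can't simply sort the spreadsheet. Spikes that forecast silence also score well, so anticorrelated, generally unconnected pairs may crowd the top. I'll correlate each binarized source with its target one bin later, inspect the leaders by sign, and keep the positives. That probably matters more than background removal. If timing proves precise and delays differ, I'll first search lags in about 1 ms bins and take signs at the cross-correlation peaks, or real synapses could read as negative. That pairing is untested, so I'll try it on simulated wiring before marking anything.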